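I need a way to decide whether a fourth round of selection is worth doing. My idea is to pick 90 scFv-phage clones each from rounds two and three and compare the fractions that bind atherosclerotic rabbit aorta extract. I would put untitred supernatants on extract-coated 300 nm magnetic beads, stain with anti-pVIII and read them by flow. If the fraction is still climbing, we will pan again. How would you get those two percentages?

Your percentages must reflect binding, so the order of staining matters most. If you pellet these beads before adding anti-pVIII, background and scatter increase between 10^9 and 10^10 pfu/mL, even with phage that carry no scFv. A round whose clones simply yield more phage could then appear enriched. Staining in the original mixture holds background low and level from 10^8 to 10^10 pfu/mL.

1. Spread both rounds across your plates, with scFv-free controls at 10^8, 10^9 and 10^10 pfu/mL.
2. Mix 100 µL of each sample with 40 µL of beads and leave overnight at 4°C.
3. Pipette mouse anti-pVIII straight in, to 1 µg/mL, and leave for an hour at room temperature.
4. Only then pellet at 8,000 × g for 10 minutes and give one PBS wash.
5. Stain with Alexa 488 anti-mouse at 3.75 µg/mL and collect 10,000 events.
6. For each round, count clones whose geometric mean reaches twice the control average, divide by 90 and multiply by 100.

These are prescreen rates, so confirm the hits on sections. Pan again if the confirmed fraction is clearly still rising.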